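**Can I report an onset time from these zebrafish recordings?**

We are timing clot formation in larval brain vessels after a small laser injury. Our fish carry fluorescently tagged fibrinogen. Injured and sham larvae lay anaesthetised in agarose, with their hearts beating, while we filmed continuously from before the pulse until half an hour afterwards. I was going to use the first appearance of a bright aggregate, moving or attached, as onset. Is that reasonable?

**Best answer:** Yes, go ahead. Onset tends to be dated late when it comes from tissue that was flushed before examination, because loose early coagula can wash away. Your larvae were filmed with their circulation intact, so that loss cannot have occurred, and your scoring already includes moving aggregates. Set the brightness threshold from the shams, find the first qualifying frame in each recording, and treat each larva as one replicate. Report the interval from the pulse as time to first detectable coagulum in the imaged vessels.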